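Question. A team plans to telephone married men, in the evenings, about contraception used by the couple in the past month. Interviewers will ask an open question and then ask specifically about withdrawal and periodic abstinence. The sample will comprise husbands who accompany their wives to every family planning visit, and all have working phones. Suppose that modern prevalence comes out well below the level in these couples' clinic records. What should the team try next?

Model answer. Wives' concealment of clinic methods is the obvious suspect, but these husbands attend every visit.

More telling is that some answers are offered to the respondent while others must occur to him. Items left to free recall can be underreported even when well known, probably because something arranged long ago or used rarely doesn't register as a present activity.

Here all the modern methods are left to recall. A husband may know perfectly well about an implant and still say that they are doing nothing. The team could then mistake an omission for discontinuation.

In interviews with women, naming each method can uncover considerable modern use, and implant and injectable reports sometimes double. Modern gains can rival traditional gains when every method counts, and generally exceed them when only the most effective counts. Even for women the findings are mixed, and for men on the telephone this is only a suspicion.

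To check it, call a subsample again. Repeat the open question, then describe every unmentioned method to every man, retaining the one-month period. Record the two sets of answers separately and cross-tabulate them to distinguish new users from men adding a second method. If omission explains the gap, prompted reports should move towards the records. Compare interviewers, and match newly reported implants and injections against clinic dates before adopting the full list.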